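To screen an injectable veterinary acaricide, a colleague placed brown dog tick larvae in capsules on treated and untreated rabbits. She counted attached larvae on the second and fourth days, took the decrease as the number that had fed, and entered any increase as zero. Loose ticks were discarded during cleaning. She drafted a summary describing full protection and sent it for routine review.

The claim of full protection should be removed. Dead larvae can stay anchored while others attach late or come into view, so a rabbit can release fed ticks without its count falling. Many feeders are also missed altogether. These records can show an absence of net detachment, but the summary must say that completed feeding went unmeasured. The likely error favors the product, and its size on rabbits is uncertain.

The evidence she needed was thrown out during cleaning. She should repeat the work with equal infestations on about ten rabbits per group, individually caged over moats. Twice a day, from infestation until feeding ceases, she should gather detached larvae from the water and capsules. Mean replete counts for controls (C) and treated rabbits (T) give efficacy as 100 × (C − T) / C. Holding those larvae through the molt gives a second estimate based on nymphs.

The revision should show each rabbit's yield and plasma concentration, because one faulty injection could account for all surviving ticks. It should also confirm feeding on every control and compare tick losses between groups.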